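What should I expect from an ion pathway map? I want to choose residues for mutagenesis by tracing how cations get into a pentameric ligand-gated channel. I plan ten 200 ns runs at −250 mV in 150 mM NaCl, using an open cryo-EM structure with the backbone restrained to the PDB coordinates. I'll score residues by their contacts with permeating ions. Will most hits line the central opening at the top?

Best answer: You're comparing competing routes while dictating the width of each. Traffic divides among parallel paths according to how easily it passes, so holding one nearly shut inflates the share taken by the others and reduces the total.

Your competitors are the apical opening and the lateral fenestrations between subunits. A cryo-EM structure can have a perfectly open pore while its extracellular domain is compact enough to squeeze those fenestrations. If yours does, expect few inward crossings, possibly severalfold too few, and a map that may overstate the apical route. Once relaxed, such a channel can pass most of its ions laterally, although the split for yours has to be measured. You could miss the residues that matter most.

Make the map from relaxed coordinates. Ease off the backbone restraints over 20 ns, equilibrate, and run about four 1 µs replicates with no voltage, holding only the agonist with weak distance restraints of around 0.25 kcal/mol/Å². Monitor domain RMSDs, pore water, and the apical, lateral and pore radii. After these settle, choose at least two frames with hydrated pores and typical fenestrations, without looking at their currents.

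Now restrain each backbone to its own frame at 5 kcal/mol/Å² and apply your voltage, keeping the PDB structure as a control. Classify every permeating ion as apical or lateral, and shortlist acidic residues along the routes that are well used in both relaxed frames.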